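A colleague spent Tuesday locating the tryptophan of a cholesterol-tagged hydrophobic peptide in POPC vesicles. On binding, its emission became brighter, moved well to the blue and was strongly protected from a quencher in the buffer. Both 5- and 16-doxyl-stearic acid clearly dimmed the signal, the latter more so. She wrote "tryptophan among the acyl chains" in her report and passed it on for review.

Her assignment is sound. The doxyl comparison becomes misleading when an anchored peptide responds to 16-doxyl and not at all to 5-doxyl. That can happen with a water-exposed tryptophan, probably because the mobile 16-doxyl group snorkels up to the interface, and it gives no depth. In her samples, however, both probes quench, as expected for a buried residue. The brighter, bluer emission and the protection from aqueous quenching point the same way. She can keep the conventional reading and report the tryptophan in the hydrocarbon region, nearer the deeper probe.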